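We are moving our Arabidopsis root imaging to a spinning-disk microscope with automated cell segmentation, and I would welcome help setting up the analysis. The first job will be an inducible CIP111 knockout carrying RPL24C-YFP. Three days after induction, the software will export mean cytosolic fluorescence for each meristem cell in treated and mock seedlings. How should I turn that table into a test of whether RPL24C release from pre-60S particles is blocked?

Each value in your table will pool light from free and particle-bound YFP, however good the segmentation. For this fusion, the meristem cytosol starts bright and dims after CIP111 knockout, so testing for a rise would miss the block. Native RPL24C nevertheless accumulates in cytosolic 60S fractions of callus lacking its fellow complex members OAP1 or CDC48D.

Give the software YFP-NOG1-1 instead, a nuclear reporter that gains cytosolic signal in this knockout. Treat five-day-old seedlings with 5 µM β-estradiol, verify CIP111 loss, and image after three days beside age-matched mocks at one exposure. Subtract background, average by root, and test several roots for a gain exceeding mock variation. This is an indirect readout, so add 60S mass spectrometry for claims about RPL24C itself.

Why the fusion fails is unsettled. Its high starting signal might conceal retention, or YFP might disturb recycling by occupying the tail the complex is predicted to grip. Neither is an established explanation of the dimming. Both lead to the same choice, so build the pipeline around YFP-NOG1-1.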